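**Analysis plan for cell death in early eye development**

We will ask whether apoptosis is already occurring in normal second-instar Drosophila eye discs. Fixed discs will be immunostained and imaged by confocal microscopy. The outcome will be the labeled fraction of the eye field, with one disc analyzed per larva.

We will compare cleaved Dcp-1 and cleaved Caspase-3 in separate sibling discs, because Caspase-3 can detect induced death yet miss baseline death. Dcp-1's apparent advantage comes from visual inspection at third instar, where findings vary among laboratories, so we will test it at this earlier stage.

Thresholds and imaging settings will remain fixed. Signal will count as apoptosis if reaper/hid/grim knockdown, using a driver active by second instar, nearly removes it. If only induced-death controls stain, we will report little detectable apoptosis and try TUNEL before calling early death rare.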